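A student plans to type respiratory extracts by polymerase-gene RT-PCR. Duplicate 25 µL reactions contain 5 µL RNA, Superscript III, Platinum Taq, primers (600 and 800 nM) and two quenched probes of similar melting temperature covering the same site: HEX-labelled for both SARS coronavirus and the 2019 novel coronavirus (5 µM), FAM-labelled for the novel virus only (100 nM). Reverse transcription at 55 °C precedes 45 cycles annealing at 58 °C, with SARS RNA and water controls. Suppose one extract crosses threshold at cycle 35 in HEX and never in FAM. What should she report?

Let's follow the RNA to the signal. Either virus is copied into cDNA and amplified by the same primers. Each target strand then offers one probe site, and only the probe occupying it when Taq arrives gets cleaved.

If we start with SARS RNA, the HEX probe binds and we see HEX alone. If we start with the novel virus, both probes fit, but we have 5,000 nM HEX probe competing with 100 nM FAM probe. With similar melting temperatures, FAM gets roughly one site in fifty. Could the HEX probe run down and give FAM its turn? The primers cap the product at about 600 nM, so HEX stays in large excess throughout.

We therefore lose most of the FAM signal, including its plateau height, and a reaction that only crosses in HEX at cycle 35 could easily never cross in FAM. Both viruses can give this pattern, and the SARS control will look correct without revealing the problem.

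She should report a presumptive SARS-related coronavirus, untyped, with the novel virus not excluded. We would retest with the probes in separate wells at about 100–200 nM, include a weak novel-virus positive control, and confirm the late signal with a second target or sequencing.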